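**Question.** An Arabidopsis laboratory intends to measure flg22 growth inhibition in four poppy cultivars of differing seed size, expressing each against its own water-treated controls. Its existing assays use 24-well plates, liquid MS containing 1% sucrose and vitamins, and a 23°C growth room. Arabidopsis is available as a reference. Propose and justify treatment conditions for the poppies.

**Model answer.** Unequal seed size is the obvious concern, but comparison with each cultivar's own controls allows for it. The subtler issue is transferring a method between organisms: those whose working range lies away from its defaults appear weaker than they are. In DNA accessibility mapping, for example, fixed nuclei yield needlessly poor promoter signal at the temperature chosen for unfixed ones.

Here the default is the sugar supply, and copying it could produce false negatives and exaggerated cultivar differences. Available evidence, although limited, indicates that 1% sucrose can suppress the weight difference in poppy. Arabidopsis is inhibited regardless, and so cannot validate the medium.

I would transfer four-day-old seedlings into 500 µL of sucrose-free MS with vitamins, pH 5.7, add 5 µM flg22 or water, and weigh at least eight per treatment six days later. Before interpreting any absent response genetically, I would run a repeated pilot of both treatments at 0% and 1% sucrose, changing nothing else.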